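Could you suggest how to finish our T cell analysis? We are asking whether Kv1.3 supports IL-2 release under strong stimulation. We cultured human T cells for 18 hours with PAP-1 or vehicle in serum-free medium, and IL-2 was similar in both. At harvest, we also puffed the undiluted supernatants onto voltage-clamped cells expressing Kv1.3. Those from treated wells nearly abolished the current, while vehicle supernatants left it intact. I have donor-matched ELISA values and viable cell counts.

A quick dismissal of this result as underdosing would discard a useful negative. That concern applies when a dose has been validated only in saline, since culture medium can rapidly weaken a blocker even without serum. Your harvested medium still shut down the current after the full 18 hours.

Keep your dose and analyze normally. Divide IL-2 by viable cell number, calculate each donor's log ratio of drug to vehicle, and report the back-transformed mean and confidence interval. A narrow interval around one argues against a major requirement for Kv1.3 under this stimulation.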